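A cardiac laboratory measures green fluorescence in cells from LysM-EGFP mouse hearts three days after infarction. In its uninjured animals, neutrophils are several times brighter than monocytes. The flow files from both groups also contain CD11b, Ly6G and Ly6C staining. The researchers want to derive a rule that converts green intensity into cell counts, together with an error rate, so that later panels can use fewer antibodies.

Begin with the source of the signal. A cell's EGFP content reflects production from the lysozyme promoter, balanced against loss. At steady state, brightness is proportional to k/d, where k is the production rate and d is the fractional loss rate. With similar loss rates, two cell types differ in brightness only while their production differs.

Activation and maturity can change k without changing lineage. Thus, in established splenic Listeria infection, the resting gap closes and neutrophil and monocyte histograms largely overlap. That evidence is limited and does not establish what happens in hearts, so the rule must come from the injured tissue itself.

1. Assign identity independently, because gates drawn on EGFP would guarantee an EGFP difference. Among CD11b-positive cells, take Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes.
2. Using identical settings and the intended time point, calculate R = neutrophil median EGFP / monocyte median EGFP for each mouse. Convergence drives R toward one.
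3. Bin both populations identically and scale each histogram to sum to one. Call the fractions in bin i n(i) and m(i).
4. Suppose the populations are equally common. Bin i then contains n(i)/2 of all cells as neutrophils and m(i)/2 as monocytes. The best rule chooses the larger group and misclassifies the smaller.
5. Sum over bins. With overlap O = Σ min[n(i), m(i)], the lowest possible error is O/2. Identical histograms give one half, which is no better than guessing, wherever the threshold sits.
6. Confirm that controls separate and that surface markers still resolve the injured samples. Merging is then probably biological. Compare each population with its baseline, since brighter monocytes inflate a neutrophil count and dimmer neutrophils reduce it.

If the error is too large for the question, keep the antibodies or report the green cells together as myelomonocytic cells.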